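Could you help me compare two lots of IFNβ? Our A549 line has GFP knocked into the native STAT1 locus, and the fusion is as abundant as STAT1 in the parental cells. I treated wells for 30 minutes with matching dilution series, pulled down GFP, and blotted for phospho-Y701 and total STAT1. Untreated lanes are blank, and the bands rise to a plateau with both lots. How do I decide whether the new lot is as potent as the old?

You can use a standard dose-response comparison. Tagged STAT1 calls for extra caution when it is transiently overproduced, since it can then be phosphorylated independently of interferon and obscure the response. Your fusion comes from the native locus at normal abundance, so that cause is absent, and your blank resting lanes agree.

Quantify unsaturated images, subtract local background, and divide the phospho signal by total STAT1-GFP in each pull-down. Keep both lots on one membrane if possible, or include a shared reference sample on each.

Plot those ratios against log concentration and fit a four-parameter logistic curve for each lot. Avoid expressing them as fold over untreated, because your baseline is too close to zero to divide by.

If the slopes and plateaus agree, calculate the new lot's relative potency as EC50 of the old lot divided by EC50 of the new. A value of 0.5 means you need twice as much. Repeat on separate days, and accept the lot if the estimate and its uncertainty fall within your lab's usual tolerance.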